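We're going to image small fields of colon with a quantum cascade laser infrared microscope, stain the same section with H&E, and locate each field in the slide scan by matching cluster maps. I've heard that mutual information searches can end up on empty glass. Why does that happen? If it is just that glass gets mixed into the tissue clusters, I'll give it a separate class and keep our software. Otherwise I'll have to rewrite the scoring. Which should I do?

Rewrite the scoring, since mutual information (MI) tends to peak in large background areas even when glass has a separate class. The explanation is incomplete. MI takes no account of what labels mean, so tissue over glass can count as agreement. That makes false matches possible, but why glass actually wins remains unsettled.

Bring both images to the infrared pixel size and label their background 0, taking the spectral mask from raw absorbance. Cluster the tissue, then search from coarse to fine for the highest restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI includes background, m is the fraction of pixels that are background in just one image, and b is the fraction that are background in both. Use α = 0.25 and one logarithm base, dropping the last term if b = 0.

This score is workable, though not shown to beat MI on its own, so run a few fields of known position at α = 0 and 0.25 with everything else fixed. If 0.25 places them correctly, adopt it for the colon series.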